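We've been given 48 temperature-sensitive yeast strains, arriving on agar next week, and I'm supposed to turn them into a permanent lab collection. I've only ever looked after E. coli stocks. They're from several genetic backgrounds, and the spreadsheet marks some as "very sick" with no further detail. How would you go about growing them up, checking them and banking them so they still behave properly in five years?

Freeze them as early as possible and check them afterwards, because every passage favours suppressors. Ask the sender now for genotypes, permissive and restrictive temperatures, special media and each background's wild-type parent.

On arrival, patch and streak onto YPD at 23°C, using selective medium for plasmids and extra adenine for ade2 strains. Put the "very sick" ones on synthetic complete as well, since the occasional mutant grows on it but barely grows on YPD even when cool. Bank, revive and test each on whichever suits it, and record the medium. Keep them away from your 37°C incubator. Allow three to five days, or a week or more for sick strains, trying YPD with 1 M sorbitol for any that struggle.

Scrape each fresh patch generously into 1 ml of sterile 15% glycerol and put it at −80°C. Make master and working vials, in separate freezers if possible. If colony sizes vary, also bank typical small colonies separately, since big ones may carry suppressors.

Revive from the frozen stocks and spot tenfold dilutions at 23, 30, 34 and 37°C beside the matching parent. Check markers, mating type and morphology, and streak on glycerol medium to detect petites. Photograph everything as your five-year reference, and keep the original plates until the stocks pass. If one fails, test several colonies from the original or request it again.

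For routine use, scrape the vial without thawing it, discard plates after two or three weeks, and recheck temperature sensitivity before important experiments.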